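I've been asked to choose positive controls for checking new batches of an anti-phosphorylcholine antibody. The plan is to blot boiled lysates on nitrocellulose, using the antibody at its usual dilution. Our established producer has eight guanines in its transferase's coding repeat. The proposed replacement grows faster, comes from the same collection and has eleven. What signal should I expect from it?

All I know about the replacement is that it meets one condition for making the product. Signs of potential can stay normal when the real work has ceased, so they encourage overoptimism. I'm reminded of long-stored algae, whose fluorescence ratio can look respectable even though no photosynthetic electron flow can be measured.

The unshifted frame is my respectable ratio, and the band is the real work. If I assume a band and get none, I could reject a perfectly good antibody batch.

I shouldn't promise any signal. Those three bases insert a glycine, and one phosphorylcholine transferase gives no detectable modification with exactly that addition, for no known reason. I'll list the replacement as unresolved and keep the eight-base control. Using a trusted antibody batch, I'll test it and several other eleven-base isolates against that control and a frameshifted strain, confirming repeat lengths and acceptor protein. It qualifies only if the band is consistently there.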